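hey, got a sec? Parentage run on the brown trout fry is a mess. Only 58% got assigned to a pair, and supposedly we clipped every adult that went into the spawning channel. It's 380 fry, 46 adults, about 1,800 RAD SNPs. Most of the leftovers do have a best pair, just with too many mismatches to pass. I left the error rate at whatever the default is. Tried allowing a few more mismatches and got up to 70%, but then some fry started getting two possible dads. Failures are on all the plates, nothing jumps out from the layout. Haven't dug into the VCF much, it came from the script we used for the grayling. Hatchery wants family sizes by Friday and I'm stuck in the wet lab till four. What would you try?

I'd refilter the VCF and raise the error rate. The likeliest problem is low-depth heterozygotes being called as homozygotes, so true parents mismatch. Just allowing more mismatches lets wrong dads in.

Set genotypes below 10 reads or GQ 20 to missing, then keep SNPs with 90% call rate and minor allele frequency above 0.1, one per locus. Trout's duplicated genome is the next suspect, and the grayling settings may let merged paralogues through, so drop loci with heterozygosity above about 0.6 or over twice the median depth. A few hundred good SNPs is plenty. Run at 1% and 3% error and check that assignments hold.

If you only have ten minutes at four, plot best-pair mismatches against fry depth. More mismatches at low depth points to dropout. If the same loci keep failing, remove them, as they're probably paralogues or null alleles. If failures share an adult, check that fish's depth, since one poor parent sinks whole families. Well-covered fry that fit only one parent suggest an unsampled one, perhaps a mature male parr.

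If many still fail, run COLONY overnight with both sexes polygamous and unsampled parents allowed. It groups siblings even without a dad, so you can give the hatchery family sizes on Friday, with uncertain fry listed separately.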